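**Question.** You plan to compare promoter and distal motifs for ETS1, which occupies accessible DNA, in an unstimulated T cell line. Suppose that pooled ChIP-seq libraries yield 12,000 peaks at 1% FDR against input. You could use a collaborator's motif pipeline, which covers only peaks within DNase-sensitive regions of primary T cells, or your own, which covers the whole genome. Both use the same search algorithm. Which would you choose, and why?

**Model answer.** The options differ in whether a hit needs any support beyond its significance. An error rate calculated against a background is only a statement about that comparison. It does not say how many hits another method will confirm, and if the failures gather in one category, they can pass for a biological difference between categories.

The categories here are promoter and distal sites. For factors like ETS1, a quarter or more of peaks may lie in closed chromatin even below 1% FDR, and these seldom confirm by ChIP-qPCR. Their origin is unknown. They can make up a third of distal peaks but only a few percent of promoter peaks. The genome-wide pipeline would therefore dilute the distal motifs selectively, and could wrongly suggest that ETS1 often reaches enhancers without recognising its own motif.

I would choose the collaborator's pipeline, because only accessible peaks should be kept for this kind of factor, and primary cells of the same lineage can supply the map. I would require each peak's strongest 250 bp to overlap a sensitive region directly, and record promoter and distal losses separately. Since some real sites will be lost, I would check that the excluded peaks are markedly poorer in motifs and active histone marks, and reconsider the map if they are not. I would then search the retained promoter and distal sets separately.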